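A treatment that impairs any step between a process and its readout will seem to have weakened the process itself.

In yeast, recycling of the endoplasmic reticulum is often measured by cleavage of a fluorescent tag in the vacuole, the cell's digestive compartment. The chemical DTT triggers recycling but probably also hinders cleavage, so it can appear weaker than starvation even when it is stronger.

After spinal injury, walking is used to judge how much tissue survives. Yet mice lacking alpha-synuclein can walk worse while retaining more nerve fibres, probably because their surviving circuits receive too little dopamine. In both cases, the score depends on an extra step assumed to be constant.

**Worked case**

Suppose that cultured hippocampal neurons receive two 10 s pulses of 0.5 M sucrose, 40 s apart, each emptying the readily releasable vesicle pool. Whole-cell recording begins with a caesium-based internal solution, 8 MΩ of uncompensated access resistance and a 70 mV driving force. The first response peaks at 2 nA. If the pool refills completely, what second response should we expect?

Here too, an extra step intervenes. As recycling needs cleavage to be seen, and spared fibres need dopamine, released transmitter needs a driving force, maintained through the pipette. If that connection worsens, identical release gives less current, and a full pool looks partly empty.

Sucrose can roughly double access resistance by the second pulse, although evidence for that size is limited. Circuit theory puts the peak ratio near 1/(1 + I × ΔR/V), where I is the first peak, ΔR the resistance rise and V the driving force. An extra 8 MΩ gives 0.81, so expect about 1.6 nA. Charge usually suffers less.

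Measure access resistance about 100 ms before each pulse, dividing a 5 mV hyperpolarizing step by its peak capacitive current. Use the uncorrected ratio to compare groups with similar resistance changes and response sizes, and do not call it the fraction refilled.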